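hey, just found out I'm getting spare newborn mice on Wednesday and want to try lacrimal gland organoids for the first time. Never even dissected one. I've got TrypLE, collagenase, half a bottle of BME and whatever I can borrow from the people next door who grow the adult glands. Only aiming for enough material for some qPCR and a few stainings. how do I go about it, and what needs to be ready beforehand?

Borrow your neighbours' complete lacrimal medium and plate small fragments. It's a sensible start, though newborn cells may have different needs.

1. Before Wednesday, confirm approval and trained help for neonatal euthanasia, and watch an adult dissection. Find a dissecting microscope, fine forceps, DNase and Y-27632. Thaw BME overnight on ice and prewarm plates.
2. Pool glands from 4 to 6 pups in cold medium. Peel back the skin between eye and ear, looking for a tiny lobulated gland whose duct leads to the eye. Avoid the parotid, below the ear.
3. Digest in 1 mg/ml collagenase with DNase at 37°C for 10 to 20 minutes, pipetting periodically. Add brief TrypLE only if chunks persist.
4. Wash, spin at 300 g for 5 minutes and plate four to six 20 µl domes in at least 70% BME. BSA-coated tips reduce losses.
5. Set inverted for 20 minutes at 37°C, then add medium, with 10 µM Y-27632 for three days. Check it contains FGF10 (typically 100 ng/ml), which developing glands need.
6. Feed every 2 to 3 days and split around day 7 to 10.

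Allow two or three full domes per RNA sample and one for staining. Save fresh glands as controls, and check PAX6 to confirm you haven't grown parotid.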